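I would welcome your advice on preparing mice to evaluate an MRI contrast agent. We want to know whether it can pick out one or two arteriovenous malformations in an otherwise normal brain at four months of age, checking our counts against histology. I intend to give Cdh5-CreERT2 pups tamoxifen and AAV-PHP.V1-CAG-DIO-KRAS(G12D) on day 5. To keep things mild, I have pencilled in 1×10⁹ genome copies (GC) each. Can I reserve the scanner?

Lower the dose first, since yours gives dozens of lesions and shortens survival. At 3×10⁷ GC, expect about two at six weeks and mice that reach adulthood. If newborn brain endothelium is unusually sensitive to mutant KRAS, that would help explain why so little suffices. Your endpoint is much later, so give one or two litters 3×10⁷ GC from your lot, count whole-brain lesions in some at P42, and follow the rest to four months. Adjust about threefold if necessary. Reserve the scanner once most survive that long with only a few lesions.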